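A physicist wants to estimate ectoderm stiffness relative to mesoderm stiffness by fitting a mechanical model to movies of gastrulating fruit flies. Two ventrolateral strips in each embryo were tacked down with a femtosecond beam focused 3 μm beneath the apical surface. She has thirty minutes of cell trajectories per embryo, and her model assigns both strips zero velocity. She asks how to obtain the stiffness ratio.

The 3 μm depth implies a temporary boundary. Bonds formed at the epithelium–vitelline membrane interface last through invagination, whereas those formed 2–5 μm deeper resist and then separate. Trajectories reflect both stiffness and boundary conditions, so imposing zero velocity after separation pushes the error into the fitted stiffness. Depth cannot predict the release time, T, so read it from a kymograph of each strip as the resumption of ventral motion. Impose v = 0 only for t < T, then free that strip or stop fitting. For permanently fixed boundaries, repeat with the focus at the interface.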